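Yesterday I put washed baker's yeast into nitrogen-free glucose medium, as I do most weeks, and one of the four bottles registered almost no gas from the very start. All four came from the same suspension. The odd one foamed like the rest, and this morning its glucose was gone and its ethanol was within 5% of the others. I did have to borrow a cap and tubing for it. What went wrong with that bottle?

The borrowed cap or tubing almost certainly leaked, letting the CO2 escape before it was measured. The foam, glucose use and matching ethanol show that the fermentation itself was fine.

Discard that bottle's gas reading and keep its glucose and ethanol results. Replace the cap and tubing, and before the next run, push a little air into the assembled bottle with a syringe, with the outlet clamped, and check the joints with soapy water.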